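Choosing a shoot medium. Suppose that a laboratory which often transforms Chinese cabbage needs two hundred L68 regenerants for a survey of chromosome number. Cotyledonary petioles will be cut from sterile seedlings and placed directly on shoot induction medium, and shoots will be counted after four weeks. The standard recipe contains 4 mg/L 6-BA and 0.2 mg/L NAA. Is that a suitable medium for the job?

These petioles pass straight from the seedling to shoot medium, with no inoculation or co-cultivation. That settles the choice in favour of the standard recipe.

A different recipe is needed when L68 petioles are inoculated with Agrobacterium. Inoculation and co-cultivation together remove roughly one to two thirds of the shoots, and the best auxin level shifts. With strain GV3101 and no antibiotic selection, raising NAA to 0.5 mg/L in both co-cultivation and shoot induction gives about a quarter more shoots. Germinating the donor seedlings on 50 µM tenoxicam also recovers part of the loss.

The chromosome survey has no such loss to repair. Indeed, borrowing the transformation medium would be harmful, since 0.5 mg/L NAA nearly halves shoot production in uninoculated L68. This holds whether the loss during transformation comes from the bacteria, the handling or both.

The laboratory should germinate its seed as usual, culture the petioles on 4 mg/L 6-BA with 0.2 mg/L NAA, and count the shoots at four weeks as planned.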